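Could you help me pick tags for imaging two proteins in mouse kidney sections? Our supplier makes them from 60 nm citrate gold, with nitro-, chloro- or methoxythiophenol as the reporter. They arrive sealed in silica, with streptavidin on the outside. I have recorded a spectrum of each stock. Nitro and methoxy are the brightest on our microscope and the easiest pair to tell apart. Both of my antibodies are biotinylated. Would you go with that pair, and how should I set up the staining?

Yes, use nitro and methoxy. The substituent matters for dispersion when you add a thiophenol to unprotected citrate gold. The thiol displaces citrate, and with an electron donor such as methoxy, too little negative charge may remain to keep the particles apart. For that job, you would shortlist by positive Hammett constant before comparing spectra.

Your tags arrive sealed in silica. The coating step is already over, and the surface facing the buffer is silica and protein, so brightness and spectral separation are the right grounds for choosing.

1. Incubate each tag separately with its biotinylated antibody, following the supplier's amounts.
2. Block spare streptavidin with biotin and wash before mixing the tags, so that neither picks up the other antibody.
3. Record each conjugate's spectrum at your imaging settings.
4. Stain blocked sections with each conjugate alone and with both together. Include tags carrying an irrelevant antibody to measure nonspecific binding.
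5. Fit each pixel with the two reference spectra plus tissue background, using the singly stained sections to check for cross-talk.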